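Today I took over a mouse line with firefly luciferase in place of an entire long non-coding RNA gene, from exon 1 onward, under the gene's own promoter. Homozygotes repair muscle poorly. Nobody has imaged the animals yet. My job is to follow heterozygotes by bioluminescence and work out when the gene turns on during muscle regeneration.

The natural first move is to image the whole time course, but darkness would be uninterpretable. A full replacement can cause a phenotype without reporting, even with its promoter intact. The evidence is just lacZ at Hotair, so I should test my own allele. I will image a few heterozygotes beside wild types and a proven luciferase line, and measure the RNA in matched wild-type muscle. If the RNA is present and only the proven line glows, I will keep this allele for phenotyping and track expression through RNA or an exon 2 reporter.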